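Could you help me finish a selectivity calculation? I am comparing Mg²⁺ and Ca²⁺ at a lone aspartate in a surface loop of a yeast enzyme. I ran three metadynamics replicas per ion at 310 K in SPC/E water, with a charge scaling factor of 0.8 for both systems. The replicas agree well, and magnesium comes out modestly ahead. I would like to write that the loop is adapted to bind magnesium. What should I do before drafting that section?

Hold that claim for now. Using 0.8 for both metals can leave calcium underbound, creating about 3 kJ/mol of apparent magnesium selectivity that every replica would share.

First, calculate each metal's standard binding free energy with acetate. Try 0.80 for magnesium and 0.85 for calcium, scaling both partners and maintaining neutrality. Support for 0.85 is thin, so check both against experimental acetate affinities and adjust them independently.

Then repeat the loop simulations with those factors. Call the loop magnesium-selective only if its preference stands clearly above the one you obtain for acetate.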